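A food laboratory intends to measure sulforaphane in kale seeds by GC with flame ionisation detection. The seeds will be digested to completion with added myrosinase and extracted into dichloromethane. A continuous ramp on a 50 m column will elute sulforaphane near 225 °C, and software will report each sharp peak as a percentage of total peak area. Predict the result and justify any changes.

Model answer: Incomplete release from the plant precursor is the obvious worry, but digestion goes to completion.

Less obviously, the measurement itself exposes a labile substance to harsh conditions. Species born during a procedure take signal from the real ones and get misread. In PCR, though the mechanism differs, strands of two splice products can combine into looped hybrids that masquerade as further products.

Here, prolonged heating probably converts some sulforaphane into 3-butenyl isothiocyanate, whichever detector waits downstream. Product made along the column would smear into a hump just before sulforaphane, which the software could dismiss as baseline. Sulforaphane's share should therefore read low, by an amount that needs testing on this instrument.

The remedy for decomposition in the column is to hold the oven at 150 °C until sulforaphane elutes, starting with a 225 °C inlet at 20:1 split. Run pure sulforaphane with an internal standard under both programs, inspecting the baseline as well as the early product peak. This detector gives no spectra, so look for the hump to disappear and the relative response to increase, and adopt the hold if either happens.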